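Dear colleague,

Thin-layer chromatography is used to ask whether a fungus makes the plant hormone auxin. You run an extract beside a standard and look for a matching spot. Unfortunately, another metabolite can stop at that height, betraying itself only through further evidence, such as its staining colour.

Likewise, the enzyme SOD1 carrying a green fluorescent tag migrates so close to mouse cells' own SOD1 that an activity gel lumps them together. Travelling the same distance conceals a difference in each case, which brings me to your proposal.

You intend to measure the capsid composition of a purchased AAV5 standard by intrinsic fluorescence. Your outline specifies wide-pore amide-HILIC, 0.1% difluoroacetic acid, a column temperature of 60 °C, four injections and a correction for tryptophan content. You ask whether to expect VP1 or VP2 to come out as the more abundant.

Your peaks, like those spots and bands, are named by location and may hold more than one thing. VP2 is the expected occupant of its window, and VP1 the possible lodger. I suspect that VP2 will look more abundant than it is, perhaps enough to win falsely.

I take that direction from AAV2, where 60 °C can roughly halve the apparent VP1:VP2 ratio despite three repeatable peaks, and 25 °C largely separates the pair. AAV5 needs its own test.

No telltale colour will help you, since both proteins fluoresce through tryptophan. Start at 25 °C, then repeat at 45 and 60 °C, watching for VP2 to gain what VP1 loses. Check recovery and carryover, and rank them only at a temperature that resolves them.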